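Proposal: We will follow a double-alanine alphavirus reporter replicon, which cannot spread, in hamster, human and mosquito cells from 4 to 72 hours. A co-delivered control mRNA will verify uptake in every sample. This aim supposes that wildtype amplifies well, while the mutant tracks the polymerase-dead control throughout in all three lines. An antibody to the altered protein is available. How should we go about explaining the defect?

Review: Most readers will ask about failed delivery, but your control mRNA covers that.

I also considered that you are leaving a costly mutation in cells for days. Whenever impaired genomes multiply, a rare unimpaired one can outbreed them. Wildtype sequence can thus overrun a double-alanine replicon in one host by 48 to 72 hours, making universally needed residues seem optional there. That is why RNA from permissive cells needs sequencing.

Such a takeover requires amplification, however, and misleads by producing signal. Under your supposition, no line rises above background, so there is no apparent rescue to explain and no need to hunt for revertants.

Go straight to the usual test of protein stability. Express the wildtype and mutant proteins independently of replication, compare them by immunoblot, and follow their decay after blocking translation. Faster loss would suggest instability, whereas similar persistence would favour a functional defect.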